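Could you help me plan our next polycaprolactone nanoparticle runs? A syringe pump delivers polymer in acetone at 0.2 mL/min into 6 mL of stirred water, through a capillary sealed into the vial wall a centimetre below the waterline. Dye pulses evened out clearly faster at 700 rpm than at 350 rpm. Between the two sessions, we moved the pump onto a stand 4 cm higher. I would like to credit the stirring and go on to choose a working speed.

Blaming the raised pump would discard a sound comparison. Height matters when drops fall through air into a small stirred volume, where a few centimetres can rival doubling the speed. Your outlet is fixed underwater and the syringe pump sets the flow, so the stand changes nothing about how the feed arrives. Credit the stirring. Run 350, 500 and 700 rpm with four dye pulses each, compare mean times against their scatter, and pick the speed whose particles have acceptable size, polydispersity and yield.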